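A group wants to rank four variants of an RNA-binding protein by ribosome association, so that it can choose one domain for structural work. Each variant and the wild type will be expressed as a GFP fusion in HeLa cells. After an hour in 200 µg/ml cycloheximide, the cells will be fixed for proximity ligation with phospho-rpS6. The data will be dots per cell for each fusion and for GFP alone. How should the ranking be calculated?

Each specific dot requires a nearby pair with both antibody targets detectable. As a bookkeeping model, write the count as D = B + kA, where B is background, A is association without drug, and k combines detection efficiency with any drug effect.

At comparable expression, a variant's score is (D_variant − B)/(D_wild type − B). This reflects relative association only if k is shared and the denominator stands clearly above noise.

The planned treatment threatens both requirements. It sharply lowers the signal of one GFP-tagged RNA-binding protein in HeLa cells, and there is no assurance that different variants would lose equal fractions. The ranking could therefore reflect drug response.

So measure D and B without drug for every construct. If stabilization is needed, use 100 µg/ml cycloheximide for 15 minutes, which preserves that protein's signal, and compare construct by construct. Interpreting any drug-induced fall as release would require measuring both targets and checking a sucrose gradient.

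Rank from the mild treatment if every construct matches its drug-free count. Otherwise, choose the domain from the drug-free scores.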